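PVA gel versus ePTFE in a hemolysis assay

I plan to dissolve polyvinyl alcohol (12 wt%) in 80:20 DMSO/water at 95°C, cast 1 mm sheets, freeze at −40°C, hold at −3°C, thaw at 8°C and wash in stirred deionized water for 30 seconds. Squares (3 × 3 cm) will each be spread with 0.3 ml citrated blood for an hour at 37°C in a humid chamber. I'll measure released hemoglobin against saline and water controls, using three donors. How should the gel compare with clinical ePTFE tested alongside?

PVA gels on cooling by forming crystallites that trap the casting solvent, which must then leave by diffusion. In 30 seconds, DMSO moves only roughly 0.1–0.2 mm, so most of it will remain in a 1 mm sheet, however well you stir.

Each square has a volume of 0.9 ml and will retain roughly 0.4–0.5 ml of DMSO, more than the volume of blood applied. An hour is long enough to approach equilibrium, exposing the red cells to roughly 30–40% DMSO, enough to damage their membranes at 37°C. Any subsequent dilution in saline will add osmotic lysis.

The gel should therefore appear markedly more hemolytic than ePTFE, which should stay near the saline control. That difference would reflect residual solvent and tell you little about PVA.

Wash the sheets for two to three days with repeated large-volume water changes, confirm that DMSO is gone from the washings, and equilibrate them in isotonic saline. Both materials should then give low hemolysis, probably below about 2%.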